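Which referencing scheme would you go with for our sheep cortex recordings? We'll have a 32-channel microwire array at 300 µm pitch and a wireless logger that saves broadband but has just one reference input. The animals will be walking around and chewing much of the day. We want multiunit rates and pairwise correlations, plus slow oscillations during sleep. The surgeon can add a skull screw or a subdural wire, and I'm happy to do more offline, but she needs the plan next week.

I'd use the subdural wire as the reference, with a skull screw as ground. The wire should pick up less chewing muscle activity and share more of the array's noise. Ask for low-impedance platinum-iridium with a few millimetres bared, anchored a few millimetres from the array. Put the screw near the occipital midline, clear of muscle and sinuses, and cover it with cement.

Offline, treat each measure separately:

- For multiunit rates, filter at 300 to 5,000 Hz, subtract the median of the good channels, and reject events appearing on most channels at once.
- For correlations, start with the same events, but compare chewing with quiet periods and repeat with separate reference channel groups for each member of a pair, since shared noise can survive median subtraction and create correlations. If many pairs coincide within ±0.5 ms above chance (the other channel's rate times 1 ms), apply ZCA whitening across channels before thresholding, estimating the covariance with spikes excluded. The benefit on microwires is uncertain, so check that coincidences fall while rates and waveforms hold.
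- For slow oscillations, keep the original reference, because median subtraction across such a small array removes most of the wave. Check that the logger passes frequencies down to about 0.1 Hz.

The wire will see some slow activity itself, which can shrink or distort those waves. If their amplitude and polarity are your priority, use a second screw over the cerebellum as reference instead. Ideally, have her bring both to the connector, then compare them during rumination and sleep in the first sheep.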